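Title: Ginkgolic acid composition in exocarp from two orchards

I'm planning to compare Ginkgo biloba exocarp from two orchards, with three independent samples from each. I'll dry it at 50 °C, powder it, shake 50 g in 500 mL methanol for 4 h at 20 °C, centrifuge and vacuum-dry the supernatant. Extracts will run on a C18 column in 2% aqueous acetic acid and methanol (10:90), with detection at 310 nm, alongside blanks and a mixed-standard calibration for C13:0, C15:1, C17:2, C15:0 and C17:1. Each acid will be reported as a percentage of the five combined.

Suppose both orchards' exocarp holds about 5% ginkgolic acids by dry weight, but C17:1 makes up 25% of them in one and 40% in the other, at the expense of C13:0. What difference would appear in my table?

The first thing I'd check is whether a single methanol extraction could distort the proportions. Your 50 g of powder holds about 2.5 g of ginkgolic acids, giving at most 5 mg/mL, with C17:1 at 1.25 or 2 mg/mL. Saturation could flatten that difference, but these acids dissolve readily in methanol at such levels. Some extract will stay in the pellet, but such similar homologues should be lost in nearly equal proportions, which cancels in your percentages.

The other consideration is peak overlap, since C13:0 runs near C15:1, and C15:0 near C17:1. The peaks would have to merge substantially to obscure a shift this large. Acidified 90% methanol on C18 normally separates them adequately, as your mixed standard will show, and the calibration handles their differing responses per unit mass.

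Your table should therefore show the real difference: C17:1 at about 25% in one orchard and 40% in the other, with C13:0 about 15 percentage points lower in the second. C15:1, C17:2 and C15:0 should be essentially unchanged. The shared 5% total won't appear, because each sample is normalised to 100%.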